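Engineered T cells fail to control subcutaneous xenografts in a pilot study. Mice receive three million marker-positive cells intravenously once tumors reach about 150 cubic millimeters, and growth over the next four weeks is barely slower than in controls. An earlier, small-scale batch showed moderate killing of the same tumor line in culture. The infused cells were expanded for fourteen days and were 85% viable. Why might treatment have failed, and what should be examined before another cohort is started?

My best bet is that too few potent cells reached an established tumor. Killing was only moderate, the infused batch apparently went untested, and fourteen days of expansion can reduce persistence. Poor infiltration and antigen loss come next. The viability is acceptable.

Test retained cells for repeated killing and cytokine release, then examine blood, spleen and tumors for human T cells and stain tumors for antigen. Few cells anywhere suggests poor persistence, cells only outside tumors suggest poor trafficking, and infiltrated, antigen-positive tumors suggest dysfunction.

Next, pilot five to ten million potency-tested cells, expanded for seven to ten days, against antigen-verified tumors of 50 to 100 cubic millimeters. Include untransduced controls, weekly bleeds and an intratumoral arm. If even local delivery fails, revisit the receptor.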